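Glance at axonal calcium in fly memory neurons after days of expressing the channel NaChBac, and you might declare their firing normal. In fact they have almost stopped spiking, and sluggish depolarisations are probably admitting the calcium.

You could equally misjudge bacteria that thrive on the iron-binding protein transferrin without its receptor. Unless free iron is tightly mopped up, another transporter probably collects what the protein sheds. Both readouts outlive the process they supposedly report.

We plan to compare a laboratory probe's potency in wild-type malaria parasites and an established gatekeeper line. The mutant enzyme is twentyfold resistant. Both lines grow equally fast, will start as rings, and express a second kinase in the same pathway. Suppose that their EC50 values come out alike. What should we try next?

Notice that we took equal output to mean equal machinery, although a substitute route can preserve one while the other changes. Growth is our calcium signal, and the second kinase could be our other transporter. A resistant mutant can grow normally on half the kinase activity, apparently with such help. Unlike the flies' calcium indicator, though, our probe might block the substitute. Resistance and sensitisation could cancel, and we would abandon the target prematurely.

Next, therefore, measure how well each enzyme phosphorylates a separate substrate, per unit of protein. If the mutant is weak, the tie is inconclusive. Repeat the curves, adding a selective inhibitor of the second kinase, a target inhibitor that spares it and that the mutant resists, and an unrelated drug. Compensation predicts heightened sensitivity to the first addition alone.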